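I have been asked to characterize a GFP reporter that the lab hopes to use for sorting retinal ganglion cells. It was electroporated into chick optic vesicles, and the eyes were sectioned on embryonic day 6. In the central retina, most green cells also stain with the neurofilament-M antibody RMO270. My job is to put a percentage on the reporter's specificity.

A quick overlap score could certify a general young-neuron reporter as ganglion-specific. At this age, every neuronal class passes through a neurofilament-M-positive phase, and even elongated cells near the vitreous may be amacrine or horizontal precursors.

I will restain and calculate the percentage of GFP cells that express Islet1 while lacking both Prox1 and choline acetyltransferase (ChAT). Prox1 screens out horizontal cells. ChAT matters on day 6 because the earliest cholinergic amacrine cells also carry Islet1 without Prox1. If I run out of channels, I will cross-check with Brn3a on neighboring sections.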